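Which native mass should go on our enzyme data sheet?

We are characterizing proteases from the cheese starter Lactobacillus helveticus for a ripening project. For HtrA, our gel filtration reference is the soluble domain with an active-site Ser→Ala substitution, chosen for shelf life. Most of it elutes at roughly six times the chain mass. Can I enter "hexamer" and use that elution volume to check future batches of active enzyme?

Traces like yours can arise from the inactivation itself: an HtrA that is normally monomeric may purify largely as a hexamer once its serine becomes alanine. Your specification could therefore reject perfectly good batches. Retained host peptides might be responsible, but so might a change in the protein, which is why a refolded reference would not settle it.

Base the sheet on wild type with the same ends and tag. Purify it natively, keep all peaks, and verify its length by SDS-PAGE and its activity on β-casein (10 µM each, 37°C). It may be more durable than you expect.

Inject it and your reference separately at matched loads, say 10, 50 and 200 µM, across pH 6 to 9 without substrate. Rerun isolated peaks, and divide each apparent mass by the chain mass. Around 1.2 fits a flexible monomer, which is reasonable for a Gram-positive ectodomain. Resolve unclear ratios by multi-angle light scattering.

How widely this mutation effect occurs is unknown. If your two proteins match, you can keep the reference.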